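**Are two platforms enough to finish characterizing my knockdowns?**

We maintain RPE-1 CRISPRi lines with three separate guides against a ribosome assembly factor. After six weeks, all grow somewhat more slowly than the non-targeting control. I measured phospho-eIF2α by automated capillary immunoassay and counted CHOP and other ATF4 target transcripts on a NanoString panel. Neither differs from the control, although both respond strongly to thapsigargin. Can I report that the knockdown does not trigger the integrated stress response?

**Best answer**

Report that those markers were unchanged and that mild activation remains possible. Your instruments measure the same things as blots and RNA-seq. Over six weeks, feedback may damp both phosphorylation and transcription, so both platforms can be negative for a shared reason. Thapsigargin produces a large response and cannot show that you would detect a faint one.

Test ATF4 translation as follows.

1. Use a reporter with ATF4's two upstream open reading frames ahead of a red fluorescent protein. It should also express GFP from a second copy of the same promoter, to account for promoter activity and overall translation.
2. Transduce the control and all three knockdowns at below 50%, and sort them identically. Check beforehand that your CRISPRi vectors leave the necessary colors free.
3. Treat each line with vehicle or ISRIB at 500 nM for 24 hours. Verify inducibility with 250 nM thapsigargin overnight. Titrate both for RPE-1.
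4. Record at least 5,000 single cells per sample by flow cytometry on four different days.
5. Compute red/GFP for each cell, then R = sample median / same-day vehicle-treated control median. Days are your replicates, and their scatter tells you whether to add more.
6. Restore the factor from a blue-tagged construct that your guides cannot silence. Compare R with a tag-only control among blue-positive cells.
7. Plot red and GFP individually, since a drop in GFP also raises R. Test the knockdown-by-treatment interaction, since ISRIB can lower the control too.

The response is active if R is reproducibly above 1 across guides and both ISRIB and rescue bring it toward the control. Those two reversals are what make a small shift credible.

The approach rests on narrow evidence and has no validated threshold. If possible, confirm that endogenous ATF4 gains ribosome footprints without a corresponding rise in mRNA. Whether the response causes the slow growth needs a separate ISRIB growth experiment.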